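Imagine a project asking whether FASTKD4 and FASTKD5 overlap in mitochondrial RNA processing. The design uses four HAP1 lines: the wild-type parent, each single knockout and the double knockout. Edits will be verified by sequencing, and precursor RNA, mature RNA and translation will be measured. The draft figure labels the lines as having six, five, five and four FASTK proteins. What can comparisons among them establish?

Begin with the fact that a deletion can remove only a protein that was being made. Let P be the number of members the parent expresses, and D the number of those deleted. If nothing else changes, P − D remain.

The labels assume P = 6, which sequencing cannot establish. HAP1 can lack FASTKD2, giving P = 5 and counts of five, four, four and three. Each single knockout then lacks two members, and deleting FASTKD2 itself would give D = 0. Whether that absence changes the other phenotypes is unsettled.

Because results differ between laboratories, P must be measured in your own stock. Use RT-PCR and immunoblots for all six. A blank could mean absence or assay failure, so include expressing cells, such as 143B for FASTKD2.

The subtraction also assumed that nothing else changes, yet FASTKD5 knockouts can have less FASTKD3. Hence blot the family and related machinery in all four lines, confirming shifts through independent clones or rescue.

Keep the labels if both assumptions hold. Otherwise, relabel with the measured proteins and limit conclusions about overlap to that background.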